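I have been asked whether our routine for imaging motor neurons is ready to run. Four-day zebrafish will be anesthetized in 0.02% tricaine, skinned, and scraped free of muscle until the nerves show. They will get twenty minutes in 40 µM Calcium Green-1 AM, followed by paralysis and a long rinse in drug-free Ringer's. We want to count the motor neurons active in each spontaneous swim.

The obvious objection is that tricaine suppresses swimming, but the rinse removes it.

What stops me is the scraping, which treats the overlying tissue purely as an obstacle. If cells collect a substance through their far ends, the tissue housing those ends is part of the delivery system, and removing it can reduce delivery.

Here the dye probably travels in from motor axons within the muscle. Tearing them could leave somata unlabeled, and twenty minutes may leave others too faint to see. We would undercount active motor neurons. If the scraping uncovers the cord, we might count interneurons too. I can't put a size on either error.

I'll send the plan back with two changes, because the nerves don't need uncovering for the cells to load. We will peel the midbody skin from both sides and leave every muscle fiber in place. We will also extend the 40 µM bath to sixty minutes in darkness before washing. Going by sparse evidence from a proxy dye, that should fill over four-fifths of the local motor neurons, with little in sensory or other cells.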